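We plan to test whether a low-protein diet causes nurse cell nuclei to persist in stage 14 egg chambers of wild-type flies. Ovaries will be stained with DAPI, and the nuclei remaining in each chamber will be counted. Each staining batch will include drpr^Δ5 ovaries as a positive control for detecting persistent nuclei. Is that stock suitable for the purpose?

The answer follows from how each count arises. Nurse cells normally die and are cleared late in oogenesis. When clearance fails, their nuclei remain at stage 14, where DAPI reveals them. A positive control must therefore supply chambers with many remaining nuclei, and Δ5 does so strongly.

Null status would enter the reasoning if we treated the clearance left in Δ5 as independent of Draper and sought another receptor to explain it. We would then need a blot and a deficiency cross, because adult Δ5 heads give bands matching short Draper isoforms, which may or may not be active protein.

Here, however, the quantity of interest is the mean count on the low-protein diet minus the mean count on normal food, both in wild-type flies. The Δ5 count appears in neither term. It shows only that staining and scoring can reveal the defect, which holds whether or not the allele is a complete null.

Keep Δ5 as the control, accept batches in which its persistent nuclei are clearly visible, and compare the diets as planned.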